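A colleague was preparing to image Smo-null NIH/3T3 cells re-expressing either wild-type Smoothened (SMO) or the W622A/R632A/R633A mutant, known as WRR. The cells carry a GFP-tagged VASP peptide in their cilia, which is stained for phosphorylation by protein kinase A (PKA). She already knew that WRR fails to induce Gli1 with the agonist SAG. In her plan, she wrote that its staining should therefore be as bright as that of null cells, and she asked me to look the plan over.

Ciliary staining arises from the balance of phosphorylation and dephosphorylation of one peptide, whereas Gli1 induction requires the whole pathway to work. A mutant can lower the first without achieving the second, and WRR does so. Her prediction could be too high by roughly the entire distance between null and rescued cells.

I advised her to predict low phospho-VASP and no Gli1 induction for WRR, and to measure each in parallel cultures. For a control with weakened suppression, she should add A635S, which is designed to turn SMO's PKA pseudosubstrate into a substrate. It also fails to induce Gli1, although its staining need not reach the null level.

All four lines should receive 100 nM SAG for 24 hours and then forskolin for 15 minutes, starting at 100 nM. She should compare background-corrected phospho-VASP/GFP ratios at matched ciliary SMO levels, because excess SMO could conceal a partial defect.

Why WRR behaves this way is unresolved, so dim staining would not prove normal PKA binding. Results are mixed between laboratories, and she should confirm the pattern in her own lines.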